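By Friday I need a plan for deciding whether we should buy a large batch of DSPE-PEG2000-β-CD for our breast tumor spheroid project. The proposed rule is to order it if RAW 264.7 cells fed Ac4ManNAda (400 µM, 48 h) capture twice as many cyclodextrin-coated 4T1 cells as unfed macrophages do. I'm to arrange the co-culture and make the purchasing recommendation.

This rule could have us paying for a coating that adds little. Feeding alone drives CD86, F-actin and migration to around LPS levels, so a doubling needn't come from cyclodextrin.

Amantadine and ManNAc controls will separate the tag's activation from the sugar's. The purchase, though, depends on what identical labeled macrophages do with uncoated targets, coated targets, and coated targets pre-blocked with amantadine. Only the blockable gain over uncoated targets is safely attributable to recognition. I'll recommend ordering if that gain is reproducible and large enough for the spheroid work.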